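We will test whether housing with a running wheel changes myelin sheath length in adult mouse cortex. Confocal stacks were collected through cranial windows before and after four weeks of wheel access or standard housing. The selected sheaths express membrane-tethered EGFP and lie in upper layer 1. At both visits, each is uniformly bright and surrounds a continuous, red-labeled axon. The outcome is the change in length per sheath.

Tracing each sheath from end to end in the confocal stacks is the usual choice, and we will follow it. Two-photon imaging would be called for after axon loss, when sheaths can develop dim connecting membrane that confocal may render as gaps. These sheaths retain their axons and fluoresce evenly near the surface, so that source of error is absent. We will register the two visits using nearby landmarks, subtract each initial length from the final length, and compare housing groups with sheaths nested within mice.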